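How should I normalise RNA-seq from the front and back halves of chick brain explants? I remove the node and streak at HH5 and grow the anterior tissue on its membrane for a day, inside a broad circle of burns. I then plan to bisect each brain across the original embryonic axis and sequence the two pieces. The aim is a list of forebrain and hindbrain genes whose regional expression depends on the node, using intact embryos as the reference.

Fix the culture first, because normalisation cannot recover which tissue went into each tube. Your excision leaves a slot through the neural plate. Inside a broad circle, the halves can grow forwards, collide and protrude backwards into that slot. Your "back" sample may then contain OTX2-positive forebrain, and displaced tissue will look like node-dependent gene regulation.

Clear off yolk and saline, and nudge the cut sides together with an eyelash knife. Burn a complete ring of small spots in the membrane, close to the explant, with a soldering iron at about 250°C. Check that the edges still meet, record the orientation and culture for about 24 hours.

Use both measures, as they have only been tried together. The evidence is limited to example images, so pilot the ring distance and confirm a healed midline with OTX2 ahead of KROX20 in sibling explants. Assay CHORDIN in every sequenced explant and separate the positives. Add stage-matched explants that retain the node, and remember that ventral genes will drop because axial mesendoderm is missing.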